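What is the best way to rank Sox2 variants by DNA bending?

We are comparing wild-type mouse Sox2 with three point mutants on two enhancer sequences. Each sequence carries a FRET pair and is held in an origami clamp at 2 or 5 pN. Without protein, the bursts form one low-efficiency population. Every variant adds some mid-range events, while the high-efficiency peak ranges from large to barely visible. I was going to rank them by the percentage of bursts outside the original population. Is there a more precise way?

Yes, and it starts with one more experiment: put each variant on the same labelled enhancers as plain duplexes. Your score assumes that everything protein adds is bending, yet protein combined with origami can generate mid-range events of its own. A sample without protein never tests that.

Record duplex and origami with and without each variant, matching buffer, concentrations and burst criteria. Include a relaxed origami whose spring strand has been cut.

The duplexes matter especially for mutants. One that bends DNA less sharply could have its real bent peak in the middle of the histogram, so locate both peaks for every variant and enhancer. Never reject events just for lying mid-range, and expect less certain areas where peaks overlap.

Call the extra density background only if the duplexes lack it and it persists across variants, enhancers and forces, including the relaxed origami. Should it show up on duplexes or vary systematically with force or added factors, leave it unconstrained. You may have a dye effect, an intermediate or states interconverting within a burst.

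Once background is established, take its area from normalised histograms with widely spaced outer peaks, perhaps your wild type. Use one Gaussian for protein-free samples. Elsewhere use unbent, bent and background Gaussians, with that last area held constant. This stops the background from either distorting the real peaks or soaking up their counts. Rank by f = A_bent/(A_bent + A_unbent).

Your weakest mutants benefit most. A background fraction m inflates your original score by about m(1 − f), so a completely inactive variant would seem to retain activity.

Before trusting the order, check that the shared area gives reasonable residuals for every variant and that plausible changes to it preserve the ranking. Describe it alongside the controls, without calling it partial bending. Nobody has established its cause, so measure its size yourself instead of borrowing a value.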